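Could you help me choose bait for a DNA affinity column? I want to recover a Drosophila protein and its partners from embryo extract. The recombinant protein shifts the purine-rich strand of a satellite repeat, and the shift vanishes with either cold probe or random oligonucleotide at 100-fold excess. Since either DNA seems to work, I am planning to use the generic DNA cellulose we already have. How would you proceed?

First measure the protein's affinity for each satellite strand, their duplex and composition-matched scrambles, because those values determine your bait. At 100-fold excess, even poorly bound DNA can erase a shift, and your untested pyrimidine-rich strand might bind much better. Generic resin could then sacrifice considerable enrichment.

Titrate the protein over equally and sparsely loaded surface plasmon resonance surfaces, and fit an apparent dissociation constant for each DNA. Build the column with the tightest binder and use its scramble for a control column. If the affinities are all similar, generic resin is a reasonable start.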